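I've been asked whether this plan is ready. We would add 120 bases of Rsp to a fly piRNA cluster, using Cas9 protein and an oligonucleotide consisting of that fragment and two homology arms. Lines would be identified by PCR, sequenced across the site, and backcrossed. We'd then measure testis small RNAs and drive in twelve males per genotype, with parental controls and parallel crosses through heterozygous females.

Unequal survival could imitate a change in drive, but the female crosses supply the correction for that.

I also have to ask what else enters the cluster with the test sequence. A strong promoter carried in for selection may alter the fate of surrounding transcripts. That is the proposed reason why a 3xP3-DsRed insertion can raise small RNA counts yet show its effect only after the marker is removed.

For that to happen, there has to be an added promoter. This donor contributes only the satellite fragment, and we find it by PCR, so these lines will be marker-free from the start. There is nothing to excise.

I'll approve the plan as written. We'll compare corrected transmission with the parental line, and if the RNAs rise without affecting drive, report a negative for that dose and haplotype.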